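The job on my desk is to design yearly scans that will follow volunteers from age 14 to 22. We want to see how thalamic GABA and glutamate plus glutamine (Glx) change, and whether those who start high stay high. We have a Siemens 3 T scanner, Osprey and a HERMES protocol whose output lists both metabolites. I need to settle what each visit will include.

In young people's thalamus at 3 T, Glx from the HERMES sum or GABA difference spectrum does not reliably rank individuals as conventional short-echo-time PRESS does. My question about who stays high is a question about rank, and rescaling cannot change a rank. Since results differ between labs, I will check our first year's same-voxel pairs, calculating each HERMES estimate's Spearman correlation with PRESS and its confidence interval. Every visit will include 35 ms PRESS in the HERMES voxel, and I will build the Glx trajectories from that.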